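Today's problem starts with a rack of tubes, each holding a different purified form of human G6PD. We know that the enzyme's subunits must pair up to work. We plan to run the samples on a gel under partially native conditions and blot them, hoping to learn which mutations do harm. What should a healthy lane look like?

You probably expect a big dimer band. Yet healthy enzyme runs mostly as monomer here, and some severely impaired variants hang together as a slow dimer. Pick the heaviest dimer and you may pick a broken enzyme.

Labs haven't all seen the same thing, so try wild type beside a known severe variant first. If the difference repeats, measure every band on its own and regard extra slow dimer as suspicious. A faulty enzyme can also give a normal lane, so every tube in our rack gets an activity assay.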